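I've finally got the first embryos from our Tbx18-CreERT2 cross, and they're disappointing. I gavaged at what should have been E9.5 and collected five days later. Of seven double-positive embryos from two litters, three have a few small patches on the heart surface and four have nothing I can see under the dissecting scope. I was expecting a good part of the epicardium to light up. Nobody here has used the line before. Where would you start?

I'd start by sectioning the hearts you have and staining for the reporter and WT1, because a single labeled cell layer is easy to miss under a dissecting scope. If labeling really is sparse, try these in order:

- Dose later, at E10.5 and E11.5. Epicardial coverage is only beginning at E9.5, and plug timing can be half a day out.
- Use fresh, fully dissolved tamoxifen at about 75 to 100 mg/kg. Progesterone at half that dose can help maintain pregnancy.
- Switch to a sensitive reporter such as Ai14 if you aren't using one. After a single pulse, even a bright reporter like mTmG can recombine in far fewer cells than another Rosa26 reporter. The gap may depend on the driver, so compare them in littermates.

Check other Tbx18 sites too, such as ureteric mesenchyme. Good labeling there favors a timing problem, while little anywhere suggests poor exposure, a weak driver or an inefficient reporter. If these changes fail, Wt1-CreERT2 is the usual fallback.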